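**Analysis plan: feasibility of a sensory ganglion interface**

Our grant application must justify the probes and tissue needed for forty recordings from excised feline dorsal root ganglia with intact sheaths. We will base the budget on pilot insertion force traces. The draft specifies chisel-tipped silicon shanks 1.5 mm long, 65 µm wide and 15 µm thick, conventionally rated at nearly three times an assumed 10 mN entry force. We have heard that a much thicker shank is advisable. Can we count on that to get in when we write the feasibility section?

Yes. Shanks sized by the following procedure enter this preparation reliably, and the feasibility section can say so.

The draft design cannot support that statement. Its rating treats the tip as pinned, yet thin shanks with severalfold margins on that basis buckle or break in roughly a fifth to over half of slow insertions. A budget that assumed routine entry could run well short of probes. We will therefore proceed as follows.

1. **Establish the penetration force, F.** The pilot will use fresh, sheathed ganglia and a shank too stiff to buckle, with our intended width and tip. Shanks of this width and 15–50 µm thickness need roughly 10–30 mN, rising with thickness. We will use 30 mN until our own readings are available.
2. **Calculate the worst-case buckling load.** We will use P = π²EI/(KL)², with E = 169 GPa, unsupported length L, and I = wt³/12 for width w and thickness t. We will set K = 2 for a free tip, replacing 0.7. This change matters most, as it demands about eight times the bending stiffness for a given load. The draft shank's rating falls from about 28 mN to 3.4 mN.
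3. **Add the margin.** We will require P to be at least about 3F. A thickness of 45 µm provides about 90 mN and meets the provisional target. We will recalculate it from the pilot forces.
4. **Decide whether the size is acceptable.** If that section is too bulky, we will cost a diamond T-section, made of an 11 × 65 µm plate and a 27.5 µm deep rib, which also penetrates reliably at this length.
5. **Derive the budget from the resized design.** Probe and tissue counts will assume reliable entry, with our normal allowances for handling and recording quality.

The application will specify a provisional 45 µm shank and present its free-tip load and threefold margin as the basis for feasibility.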